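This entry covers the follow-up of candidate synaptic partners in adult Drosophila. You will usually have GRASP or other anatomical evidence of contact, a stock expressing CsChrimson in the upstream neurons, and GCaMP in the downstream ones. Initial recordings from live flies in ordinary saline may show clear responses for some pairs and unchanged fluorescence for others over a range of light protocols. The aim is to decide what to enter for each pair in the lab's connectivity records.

The telling detail is that every silent pair was recorded with the brain's inhibition intact. That alone can erase a detectable response despite effective stimulation. Complete these steps before logging a negative, unless the pair itself signals through the receptors blocked below. Clear responders need no drugs.

1. **Image dendrites at the contact.** Analyze axons apart, because they may not show the effect convincingly.

2. **Establish a reference in carbogenated saline.** Deliver four 5 s trains, 20 s apart, of 10 ms red pulses at 40 Hz. Check a known target if possible to exclude failed stimulation.

3. **Apply 150 µM picrotoxin and 50 µM CGP54626 for 15 minutes, then restimulate in the mixture.** This is the critical step, as it lifts inhibition through GABA-A receptors, glutamate-gated chloride channels and GABA-B receptors.

4. **Also use 300 µM picrotoxin with 50 µM CGP54626.** The response may grow. Postpone tetrodotoxin and excitatory antagonists, which reveal nothing on a flat trace.

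5. **Give negative controls the same bath.** Use flies without retinal or driver and, where available, without the contact. Even unconnected cells become active, so reject events not locked to the light.

6. **Measure a fixed window to avoid picking chance peaks.** Compute (F − F0)/F0, with F0 the mean over 10 s to 0.2 s before onset. Integrate from onset through 1 s after offset, relative to the second preceding onset.

7. **Average within flies, since trials are not independent.** Compare roughly 10-20 flies per group by Mann-Whitney tests, Holm-corrected. Separate sexes and mating states, whose wiring and responsiveness can differ.

8. **Log results with and without drugs.** Enter an unmasked response absent from controls as "functional pathway, suppressed in saline." This leaves monosynaptic transmission, the location of inhibition and internal-state gating unproven. Enter persistent silence as "inconclusive."

Support for these doses is limited to one connection, and neither drug was assessed alone. Compare both concentrations for each new pair.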